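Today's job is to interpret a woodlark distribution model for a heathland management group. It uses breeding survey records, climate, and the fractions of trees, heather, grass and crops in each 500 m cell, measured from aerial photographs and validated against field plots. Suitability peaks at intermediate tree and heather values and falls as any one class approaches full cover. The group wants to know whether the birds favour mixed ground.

The first thing to settle is what the cover values measure. With consensus layers merged from several classified maps, a middling score can mean that the sources disagree. Suitability falling at high values of every class would then send me to map the maximum class score before saying anything about habitat.

These values, though, are measured fractions checked against field plots. A cell with no dominant class really contains a mixture, so that diagnostic doesn't apply, and I can read the curves as responses to cover.

I'll carry on normally. I'll check performance on spatially held-out records, confirm that survey effort wasn't concentrated in mixed cells, and plot the responses with intervals over the range sampled. Since the fractions constrain one another, I'll compare predictions for combinations that actually occur.

If the pattern holds, I'll tell the group that woodlarks are associated with mixtures of trees and heather, and give the cover ranges where suitability is highest. Those ranges can be quoted directly as percentages of ground covered.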